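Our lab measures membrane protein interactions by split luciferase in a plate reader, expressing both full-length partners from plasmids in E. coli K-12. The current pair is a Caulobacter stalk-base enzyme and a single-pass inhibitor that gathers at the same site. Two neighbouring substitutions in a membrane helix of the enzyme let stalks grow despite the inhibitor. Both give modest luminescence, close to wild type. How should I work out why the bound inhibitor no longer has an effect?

Most people would start by assaying the mutant enzymes for increased activity. That assumes the light reports recruitment in Caulobacter. Like two-hybrid colour, it comes from overexpressed partners and might persist through other contacts after the targeting contact is lost. The direct evidence for this is narrow and comes from two-hybrid work, so let your cells decide.

Replace the native gene with each allele and image tagged inhibitor beside an independent stalk-base marker. Divide the number of marked bases containing inhibitor by the total marked. If the marker stays put while the inhibitor disperses, recruitment has failed, provided a blot shows comparable amounts of intact fusion.

Next, trim the inhibitor or swap domains with a protein of similar topology to identify the part sufficient for localization. Even a faintly localizing piece that inhibits nothing will serve. If a stable one exists, put it through your luciferase assay against all three enzymes, beside the whole inhibitor, and verify any drop by co-immunoprecipitation in Caulobacter.

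Activity assays become the priority if the mutants still recruit the inhibitor.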